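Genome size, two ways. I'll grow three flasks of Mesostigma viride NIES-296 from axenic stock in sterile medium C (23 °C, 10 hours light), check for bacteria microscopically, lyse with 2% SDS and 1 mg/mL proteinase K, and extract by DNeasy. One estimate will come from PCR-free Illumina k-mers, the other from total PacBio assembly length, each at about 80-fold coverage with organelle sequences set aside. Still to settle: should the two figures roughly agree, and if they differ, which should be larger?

K-mer sizing was established largely on clean animal, plant and microbial genomes. It assumes that the reads come from one organism, that coverage is fairly even, and that the single-copy peak can be identified. Assembly length additionally assumes that each locus appears once and that repeats are resolved. A clonal culture of Mesostigma, presumed haploid, fits these assumptions reasonably well, particularly with PCR-free libraries and organelle sequences removed.

Foreign DNA is the first concern, because algal cultures often carry bacteria that could inflate both figures. However, adding 10% to an assembly of a few hundred megabases would take roughly five to ten complete bacterial genomes. One abundant contaminant could inflate the k-mer total, but it would have to supply about a tenth of the DNA, meaning several bacteria per algal cell. That is unlikely to escape microscopy in cultures grown from axenic stock. Viruses would be invisible, but nothing suggests an infection, and a small, abundant genome would stand out by its coverage.

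Repeats matter more. DNeasy typically yields fragments of a few tens of kilobases at most, enough to span many transposons but not long ribosomal or satellite arrays. These tend to collapse in an assembly while still contributing to k-mer counts. At 80-fold coverage, nearly all unique sequence should assemble, so the likely result is a modest shortfall.

The two figures should therefore roughly agree, with the k-mer estimate probably somewhat larger. A gap within about 10–20% is a reasonable rough expectation. The k-mer counting ceiling should be set high enough to retain abundant nuclear repeats. If the assembly comes out substantially larger, that ceiling and redundant contigs are the first things to check.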